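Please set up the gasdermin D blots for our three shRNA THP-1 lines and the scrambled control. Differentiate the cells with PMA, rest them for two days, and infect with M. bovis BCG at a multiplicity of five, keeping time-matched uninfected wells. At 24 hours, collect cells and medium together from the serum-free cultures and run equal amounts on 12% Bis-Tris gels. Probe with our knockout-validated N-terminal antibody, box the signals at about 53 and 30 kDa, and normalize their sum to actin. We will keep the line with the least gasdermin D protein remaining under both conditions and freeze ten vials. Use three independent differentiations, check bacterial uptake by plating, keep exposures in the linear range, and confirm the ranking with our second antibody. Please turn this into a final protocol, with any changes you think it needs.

I need the summed signal to represent all the gasdermin D remaining, however infection has processed it. Release from dying cells is covered by collecting the medium, and serum-free culture avoids an albumin overload. Plating addresses unequal uptake, while independent differentiations and linear exposures handle ordinary variation.

What concerns me is which protease gets the substrate. Caspase-1 converts the 53 kDa protein to the 30 kDa fragment, but caspases-3 and -7 draw on the same pool, cutting at Asp87 to leave pieces of about 43 and 10 kDa. Cleavage at both sites gives roughly 20 kDa. BCG lacks ESX-1 and is a relatively weak inflammasome trigger, so over 24 hours without serum, the apoptotic route could take a substantial share. I cannot predict how much, but a line with more apoptosis could look like a better knockdown because its protein has left both boxes. The uninfected wells offer some protection, although they are also serum-starved, and the second antibody would repeat the error if scored with the same boxes.

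Which fragments I can see depends on the epitope. An antibody binding before Asp87 sees the 10 kDa piece, whereas one binding after it sees the 43 and 20 kDa pieces. Either way, each molecule is counted once, provided the small fragments stay on the gel and membrane.

I will keep the differentiation, two-day rest, infection and combined harvest as written. I will run the 12% gels in MES buffer, retain the 10 kDa region, transfer to uncut 0.2 µm membranes and probe for gasdermin D before actin, which would obscure the 43 kDa band. With each antibody, I will sum all specific bands, including any near 43, 20 and 10 kDa, and normalize to actin. I will then freeze ten vials of the line with the lowest total under both conditions, letting the uninfected full-length signal decide if cleavage makes the ranking ambiguous.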